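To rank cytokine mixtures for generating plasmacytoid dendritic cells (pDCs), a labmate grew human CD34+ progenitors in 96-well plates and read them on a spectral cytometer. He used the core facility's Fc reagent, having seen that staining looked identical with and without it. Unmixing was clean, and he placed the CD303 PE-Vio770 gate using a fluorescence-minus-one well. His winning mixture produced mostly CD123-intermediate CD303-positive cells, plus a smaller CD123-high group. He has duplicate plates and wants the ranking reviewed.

The ranking should wait for restaining. CD123-intermediate cells in these cultures can take up CD303 antibody nonspecifically, probably through CD64. Counting them inflates each well by about (high + intermediate)/high, potentially severalfold, so his winner may simply favour those cells.

His checks do not exclude this. Unmixing identifies a dye regardless of why it bound, the control well contained no CD303 antibody, and an ineffective blocker also leaves staining unchanged. Changing fluorophores or buying an Fc-engineered antibody is no guarantee either.

He should proceed as follows.

1. Divide cells among no block, the facility's reagent, purified human IgG, TruStain FcX, and IgG with FcX. The combined treatment is the key comparison. Because PE-Vio770 is a cyanine-type tandem, add IgG with monocyte blocker to address dye binding.
2. Use 2.5 µL of each blocker in a final 50 µL initially, and titrate the IgG stock. After 15 minutes at room temperature, add the panel without washing.
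3. Gate live, lineage-negative, CD11c-negative cells. Record CD303 intensity and percent positive separately for the two CD123 populations, and select the treatment giving the least intermediate signal with CD123-high staining intact.
4. Label intermediate cells CD303-negative if their signal disappears. If it remains, sort the subsets and assay CLEC4C mRNA. Wherever restaining is impossible, mark the signal as unverified and possibly nonspecific.
5. Stain the duplicate plates under the chosen condition, then rerank by frequency and yield of CD123-high cells that keep CD303.
6. Check function by priming with IFN-β and IFN-γ for 24 hours and measuring intracellular IFN-α after 5–12 hours of CpG-A. Expect a minority of high cells, perhaps a tenth, and hardly any intermediate cells to respond.

Some intermediate cells may mature later, but that does not make them all precursors. IFN-γ induces CD64 and activation can lower CD123, so stimulated wells need their gates rechecked. The approach rests on little donor or protocol diversity, making his own blocking comparison essential.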